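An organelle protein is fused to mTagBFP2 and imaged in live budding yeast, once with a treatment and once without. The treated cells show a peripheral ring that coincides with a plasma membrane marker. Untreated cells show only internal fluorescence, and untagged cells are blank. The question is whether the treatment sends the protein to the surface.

A ring can come from autofluorescence, real movement or the tag. Blank untagged cells eliminate the first, but both remaining explanations predict overlap with a membrane marker. Many mTagBFP2 fusions produce surface signal intermittently, at an unknown rate, so both also fit a single treated-versus-control difference.

Only real movement should survive both repetition and a change of fluorophore. Therefore, substitute GFP in an otherwise identical construct. Image both versions together, with and without treatment, on at least three days, scoring ring fractions daily. Conclude relocalization only if rings consistently follow treatment with GFP as well.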